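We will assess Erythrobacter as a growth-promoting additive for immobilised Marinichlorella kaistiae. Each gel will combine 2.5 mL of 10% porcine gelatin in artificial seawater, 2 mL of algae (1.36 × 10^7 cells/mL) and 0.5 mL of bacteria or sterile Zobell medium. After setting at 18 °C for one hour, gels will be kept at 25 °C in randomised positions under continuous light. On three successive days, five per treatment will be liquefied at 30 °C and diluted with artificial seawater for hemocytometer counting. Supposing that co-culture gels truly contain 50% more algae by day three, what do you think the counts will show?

Each 5 mL gel contains 5% gelatin and starts with 2.72 × 10^7 algae, or about 5.4 × 10^6 cells/mL. The treatments are matched for volume and algal inoculum, and randomised positions spread any differences in light or temperature between them.

The step worth weighing is recovery, because the counts are made on melted, diluted gel. To erase or exaggerate a 50% difference, that step would have to lose substantially more algae from one treatment than from the other. There is little opportunity for this. The whole gel is liquefied, with no filtration, centrifugation or discarded supernatant. Warming to 30 °C is only five degrees above the growth temperature and will not break small, walled green algae, while dilution in seawater avoids osmotic shock. Gelatin at this concentration melts around that temperature, and once diluted severalfold it is too weak to reset during counting. Ordinary mixing of the fully melted sample before dilution and loading will disperse the cells. Any small proportional loss would affect both treatments and cancel in the ratio. Erythrobacter cells are also much smaller than the algae and are not green, so they will not inflate the tally.

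Counting precision is adequate. At the starting density, a tenfold dilution gives roughly 54 algae per large hemocytometer square, and growth will increase that. Counting about 400 cells per gel gives a sampling error of roughly 5%. Even with gel-to-gel variation of around 10 to 15%, five gels per treatment should resolve the proposed effect.

The day-three counts should therefore show about 1.5 times as many algae in the co-culture gels as in the controls, with ordinary replicate scatter. If controls reached 1.0 × 10^7 cells/mL, for example, co-cultures would read about 1.5 × 10^7 after correction for dilution.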